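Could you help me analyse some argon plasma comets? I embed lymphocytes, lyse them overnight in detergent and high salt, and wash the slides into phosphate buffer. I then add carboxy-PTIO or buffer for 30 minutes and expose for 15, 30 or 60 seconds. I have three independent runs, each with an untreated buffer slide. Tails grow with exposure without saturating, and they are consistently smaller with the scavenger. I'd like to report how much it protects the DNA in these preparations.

Compare scavenger with buffer at each exposure time, and read the smaller tails as protection. Plot the raw scores for each run, then calculate 1 − (S − B)/(V − B), where S is the exposed scavenger score, V is the exposed buffer score and B is the untreated score. Report the mean and spread across runs, avoiding times at which V barely exceeds B.

That comparison can mislead when a scavenger is incubated with living cells. Carboxy-PTIO alone can give intact lymphocytes something like 60% comet damage, unchanged by plasma, which hides any benefit. You lyse overnight before adding it, however. The membranes, metabolism and most proteins are gone by then, so there is no living cell for it to injure. Your nucleoids are essentially naked DNA, and the ordinary analysis can go ahead.

Describe the result as protection of isolated nucleoids. Before crediting nitric oxide specifically, use a chemically unrelated scavenger or measure it directly, since carboxy-PTIO has other targets. Experience in intact cells varies among laboratories and assays, so if you later treat before lysis, check unexposed cells with the scavenger alone first.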